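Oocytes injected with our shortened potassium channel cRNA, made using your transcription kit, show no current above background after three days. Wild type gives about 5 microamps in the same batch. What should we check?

The deletion has most likely disrupted channel assembly or surface delivery, but rule out the cRNA first because that is quickest. Your wild type current shows that the oocytes and recording setup work.

1. Check the template and RNA. Sequence the insert, confirming the start codon, reading frame and stop, and make sure linearization leaves the coding region and UTRs intact. Compare both capped cRNAs on a denaturing gel, and remake any that is smeared or unexpectedly short.
2. Look for protein. Blot membranes from about ten oocytes using an antibody whose epitope remains. No band suggests poor translation or degradation. If there is a band, use surface biotinylation to distinguish retention from silent surface channels.
3. Test for altered gating. For a voltage-gated channel, hold at minus 100 mV to relieve inactivation and step up to plus 80 mV. Try high external potassium to reveal tail currents, with uninjected controls.

For the next injection, try five times more cRNA and record through day five. Also coinject mutant and wild type equally, keeping the wild type dose constant. Suppressed current suggests that the mutant is made and coassembles.

If it stays silent, make a smaller deletion that preserves assembly domains and export signals, since the loss of function may be a real result.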